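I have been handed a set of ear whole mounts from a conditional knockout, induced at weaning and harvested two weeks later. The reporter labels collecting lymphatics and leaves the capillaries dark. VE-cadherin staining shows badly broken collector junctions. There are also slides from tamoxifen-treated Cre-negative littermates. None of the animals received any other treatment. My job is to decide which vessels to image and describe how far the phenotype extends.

If I image only where Cre acted, I could miss part of the phenotype. These capillaries drain into damaged collectors, and that alone can disorder their buttons within two weeks. I will find capillaries by their blind ends and compare button length, spacing and orientation, mouse by mouse, with littermate capillaries. The evidence for this effect is only qualitative, so I must measure its extent myself. If unrecombined capillaries prove abnormal, the same defect after pan-lymphatic deletion would not show that they need the gene themselves.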